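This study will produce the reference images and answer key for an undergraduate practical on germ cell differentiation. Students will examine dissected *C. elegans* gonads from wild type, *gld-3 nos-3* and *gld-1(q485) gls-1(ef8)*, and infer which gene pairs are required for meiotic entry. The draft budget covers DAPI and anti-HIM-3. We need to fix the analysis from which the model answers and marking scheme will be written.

**Basis of the key.** The inference about gene requirements depends on correct entry calls. Germ cells in *gld-1 gls-1* enter meiosis but show no detectable HIM-3 staining. A key based on that antibody would reward the false conclusion that removing this pair prevents entry. We will therefore add antibodies against phosphorylated SUN-1 (pSUN-1), REC-8 and GLH-2 to the budget.

**Preparation.** Worms will be raised at 20°C and dissected 24 hours after mid-L4. Scoring slides will receive DAPI, phospho-specific anti-pSUN-1 at 1:1000 and monoclonal anti-REC-8 at 1:20. Companion slides will receive anti-HIM-3 at 1:200. We will use anti-GLH-2 at 1:200 to verify penetration, and secondary antibodies at 1:500.

**Controls.** Wild type must show the meiotic markers, or the staining will be corrected and repeated. The *gld-3 nos-3* gonads, which show no entry by DAPI, will serve as the negative control once we confirm that they lack those markers.

**Classification.**

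1. The scorer will begin at the distal tip and seek a boundary with declining nucleoplasmic REC-8 and crescent-shaped nuclei. Complete loss of REC-8 is not required.
2. Entry will be assigned when a pSUN-1-positive zone accompanies that boundary. Scattered single nuclei will not count.
3. A block will be assigned only when nucleoplasmic REC-8 continues throughout, with no meiotic morphology or marker staining.
4. Gonads meeting neither definition will be left unassigned and kept out of the reference images.

**Marking.** Students will earn credit for combining the three readouts. They will earn none for inferring a block from absent HIM-3 alone, or for claiming that entry proves normal axes or completed meiosis. They will not be asked to explain the missing signal, whose cause is unknown. The model answer will state that entry fails in *gld-3 nos-3* and proceeds in *gld-1 gls-1*.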